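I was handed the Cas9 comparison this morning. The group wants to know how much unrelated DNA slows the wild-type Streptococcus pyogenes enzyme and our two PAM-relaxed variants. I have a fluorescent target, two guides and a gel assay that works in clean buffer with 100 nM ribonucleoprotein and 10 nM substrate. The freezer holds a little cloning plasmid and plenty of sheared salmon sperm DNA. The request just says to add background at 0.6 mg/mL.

I should titrate each DNA separately and record how much target gets cut as well as how fast. Equal masses offer similar numbers of PAMs and short seed matches, so grabbing the fuller tube is tempting. But sheared genomic DNA can inhibit much more strongly. At the requested dose, wild-type could keep roughly the fast rate it has in plasmid while that phase cuts only about a fifth of the target. Both variants could sit at baseline, leaving nothing to compare.

First I'll measure active enzyme from the endpoint of an equimolar enzyme and target reaction. If only half is active, I have less reserve against trapping than I thought.

Next I'll pilot each competitor at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. The low end matters because even the smallest plasmid addition can slow relaxed variants around tenfold. I'll compare rates where all three enzymes make measurable product.

I'll premix target and competitor, start with ribonucleoprotein, and sample from seconds to about two hours. Early points will catch a quick, low plateau. A flat trace means I lower the dose before waiting longer.

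My fit will be Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)), where Y is the fraction of total target cleaved. One exponential will do if the second phase is poorly defined. The amplitudes stay free and go in the report, because scaling to the endpoint would erase much of the inhibition. Flat traces get reported as detection limits.

Finally, I'll repeat with the other guide and run a gel shift with catalytically inactive Cas9. Lower target occupancy would support sequestration.

I won't claim to know why the competitors differ. Sequence diversity and sheared ends are both candidates. My expectations also rest on few DNA preparations, so the pilot takes precedence, and I won't extend its numbers to intact genomes or chromatin.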